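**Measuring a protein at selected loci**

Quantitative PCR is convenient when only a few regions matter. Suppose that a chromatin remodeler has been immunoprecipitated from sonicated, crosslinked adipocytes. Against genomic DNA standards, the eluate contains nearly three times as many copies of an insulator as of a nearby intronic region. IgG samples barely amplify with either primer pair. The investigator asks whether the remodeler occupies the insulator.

Run both primer pairs on input saved from the same sonicated preparation. Open regions can release two to three times as much soluble DNA before any antibody is added, and PCR inherits this excess just as averaged ChIP-seq profiles do. Genomic standards cannot reveal it, the neighboring region need not share it, and IgG near the detection limit says little.

For each region, calculate D = Cq(input) − Cq(ChIP). With amplification efficiencies near 100%, relative enrichment is

R = 2^(D at insulator − D at control).

The input dilution cancels. Test whether log R differs from zero across independent chromatin preparations, since Cq values are not read counts. If R is close to one, report no detectable enrichment beyond input.

A larger R still needs scrutiny. First see whether unusually low input at the insulator has inflated the ratio. Then show that enrichment vanishes with the same antibody in remodeler knockout cells, or verify binding by an independent assay. This matters especially at active promoters and heavily transcribed genes, which can precipitate preferentially without the target protein.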